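Does failing a filter mean that something isn't there? In long-read sequencing, the program Sniffles checks large deletions against a fixed read-depth limit. A real deletion can miss that limit, possibly through uneven coverage, so a patient with two damaged gene copies looks like a carrier.

In food plants, Listeria innocua is tracked by cutting its DNA with two enzymes. Some long-resident strains give no pattern with one, possibly because methylation protects their DNA, and demanding both patterns erases them. Both rules demand something that a class of real cases lacks.

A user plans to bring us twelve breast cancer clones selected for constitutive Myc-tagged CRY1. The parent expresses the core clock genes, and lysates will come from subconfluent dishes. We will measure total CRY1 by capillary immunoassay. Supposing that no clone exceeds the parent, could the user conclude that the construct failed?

Parental abundance would be acting as the depth limit or the second enzyme, and working clones could be the missing cases. Calling them failures might mean rebuilding a sound construct.

Stable CRY1 expression can leave total protein below parental even with over tenfold more mRNA and more strongly repressed targets. Feedback probably reduces native CRY1 and its protective PER partners. The evidence is limited, and low protein doesn't prove success either.

Please never make increased protein a condition for keeping clones. Blot for Myc, retain even faint full-length expressers, and check total CRY1 mRNA for silencing. Then measure DBP mRNA against parental and empty-vector cells. Reject clones only if they lack the tagged protein or reproducible target repression.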